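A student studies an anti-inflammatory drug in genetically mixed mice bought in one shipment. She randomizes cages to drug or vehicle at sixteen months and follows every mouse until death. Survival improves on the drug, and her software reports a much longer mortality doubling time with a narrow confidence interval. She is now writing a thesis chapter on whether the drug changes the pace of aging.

**1. May she classify the drug as slowing demographic aging?**

No. Her interval describes uncertainty within one shipment and excludes differences between cohorts. She should state that survival increased, show the curves and Cox hazard ratio, and report doubling time alongside baseline hazard as findings awaiting replication.

**2. How could a repeat confirm the benefit but contradict her explanation?**

With Gompertz baseline a and slope b, log HR(t) = Δlog(a) + Δb·t. Many pairs of changes yield much the same overall hazard ratio. Additional early losses on the drug make aging look slower, whereas a scarcity of them makes it look faster. The available evidence is too narrow to say how often labels change, or whether conditions or fitting are responsible.

**3. What would justify a classification?**

She needs independent cohorts, each modeled on its own from treatment onset, that show slope reductions of similar magnitude. She should compare them with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²) and examine baseline effects likewise. An absolute z above about 2 signals disagreement, although a small z from imprecise estimates does not establish agreement.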